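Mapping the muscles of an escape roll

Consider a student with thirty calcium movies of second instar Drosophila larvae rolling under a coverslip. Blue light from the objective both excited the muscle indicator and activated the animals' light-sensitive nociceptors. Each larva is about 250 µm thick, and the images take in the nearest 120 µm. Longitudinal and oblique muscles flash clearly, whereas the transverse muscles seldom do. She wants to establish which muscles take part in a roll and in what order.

Larvae roll toward the side on which their nociceptors are stimulated. When that side faces the objective, about four fifths of movies show muscles shortening into the C-bend, with the relaxing side hidden. Averaging all thirty would thus describe mainly half a cycle. The transverse muscles should be called undetected during that phase, since they may brighten near the stretched side in relaxing views.

The most useful step is to match the trigger to the question. The student's existing movies suit recruitment order, but probably contain only about five relaxing views. Each additional one will cost around six rolls. She could instead activate Goro command neurons, which lie downstream and can yield both views, perhaps by bypassing information about stimulus location.

With either trigger, film at approximately 60 frames per second, as one revolution takes about 1.6 seconds. Note the direction of each roll, then decide independently whether its visible muscles are contracting or relaxing. An even division of directions says nothing about the division of phases. Give the counts before removing poor movies, and treat the views as separate datasets.

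Accept a muscle as active when it grows both brighter and shorter. Verify this by following a few identifiable muscles, whose ΔF/F should climb toward the bend. Put rolls on a common axis with phase = (t − t0)/T, taking t0 when a middle segment's ventral midline is centered and T as the time until it is centered again. Read onsets from contracting views only. Muscles merge visually inside the bend, so vanishing there does not establish that activity has ended.

A sound map shows homologs firing nearly together along the body, with activity passing from ventral to dorsal on one side and back down the other. Opposite rolls should give mirror images.

The expected proportion rests on slender evidence, and stronger activation of nearer nociceptors is only its likely explanation. Count the views anew whenever the stage, lighting or targeted neurons change.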